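Genome assemblers are meant to rebuild a chromosome from sequenced fragments. In bacteria with extreme GC content, those that begin with short reads can omit whole gene clusters despite deep coverage, possibly through library bias or collapsed repeats. Assembling long reads independently can reveal what was left out.

The general difficulty is that a method's blind spots cannot be seen in its own output.

**Worked case**

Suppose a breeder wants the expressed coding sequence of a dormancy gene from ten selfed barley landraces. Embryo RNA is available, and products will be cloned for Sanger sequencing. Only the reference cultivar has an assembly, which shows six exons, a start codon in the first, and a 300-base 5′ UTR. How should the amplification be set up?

Each landrace's sequence will be inferred from copies of a pool whose membership is unknown, and any member that copies badly will seem scarce. The primer pair corresponds to the short-read starting point, and a poorly amplified transcript to the omitted cluster. The breeder might thus record a minor protein as the only one.

Selfing is no protection. A homozygous plant can splice duplicated first exons onto shared downstream exons, and differences in their 5′ UTRs can let the primer determine the majority clone. Whether this barley gene does so has to be tested.

Search the reference for extra first exons, including many kilobases upstream. From the outset, amplify every landrace with two non-overlapping 5′ UTR primers, each separately paired with a common 3′ UTR primer. Clone all product sizes and read about twelve clones per reaction. Where the tallies conflict, sequence the genomic region, assign each transcript to its copy, and report every confirmed form.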